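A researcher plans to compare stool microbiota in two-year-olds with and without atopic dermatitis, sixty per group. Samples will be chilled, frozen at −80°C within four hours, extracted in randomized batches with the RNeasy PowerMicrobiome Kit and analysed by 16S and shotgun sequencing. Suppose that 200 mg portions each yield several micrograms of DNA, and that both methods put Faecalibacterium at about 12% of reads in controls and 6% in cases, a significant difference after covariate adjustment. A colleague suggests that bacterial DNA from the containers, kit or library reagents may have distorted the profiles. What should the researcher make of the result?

Let's put the colleague's suggestion on a scale. Containers and reagents can carry bacterial DNA, typically in roughly picogram amounts, while each sample yields micrograms. Even a generous nanogram of contaminant would be under 0.1% of the extract, and it would remain minor against normal library inputs. To dilute Faecalibacterium from 12% to 6%, we would need contaminants to supply half the reads, selectively in cases. Randomized batches work against that selectivity, and this gut anaerobe is not a typical reagent contaminant. Blanks matter for very rare taxa, but contamination cannot plausibly explain this gap.

We might also pause at the kit, since it is sold for RNA. It recovers DNA too when the DNase step is omitted, and the yields show that DNA was recovered well. Any lysis bias is shared by both groups, so it could shift the exact percentages but is unlikely to create a twofold difference.

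So we should accept the result: Faecalibacterium has about half the relative abundance in these children with atopic dermatitis, and agreement between the methods argues against a 16S primer artefact. The researcher should report it as an association, since it establishes neither lower absolute counts nor a cause of the disease.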